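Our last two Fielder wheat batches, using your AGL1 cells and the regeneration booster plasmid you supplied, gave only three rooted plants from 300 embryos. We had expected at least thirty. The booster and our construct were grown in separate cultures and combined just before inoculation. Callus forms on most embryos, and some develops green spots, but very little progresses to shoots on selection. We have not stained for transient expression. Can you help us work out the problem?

My first suspect is that too few cells received both T-DNAs. If the booster is GRF4-GIF1 or similar, it mainly helps the cells expressing it, so most cells surviving selection may be getting no benefit. Still, 1% is low for Fielder even without a booster, so check delivery too.

- For poor co-delivery, mix the cultures 1:1 or, better, put the booster and your construct on one T-DNA. Check their markers, because a shared one lets booster-only tissue survive.
- For weak infection, use roughly 2 mm embryos about 14 days after anthesis from unstressed, unsprayed plants. Centrifuge them before inoculation, include 100 µM acetosyringone, and co-cultivate scutellum up for two days at 23°C.
- For harsh selection or poor regeneration, remake the media, rest embryos for five days, and use about 15 mg/L hygromycin or 5 mg/L phosphinothricin during regeneration.

Next batch, compare your construct alone, the 1:1 mix, and uninfected embryos without selection, using about 50 each. Stain ten more, infected with a GUS-intron reporter, at day four or five. Sparse staining points to delivery, while poor uninfected regeneration implicates donors or media. If both look good and the mix adds little, build the single T-DNA.

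Meanwhile, PCR your three plants for both T-DNAs, and try some green callus on half-strength selection, genotyping any shoots.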